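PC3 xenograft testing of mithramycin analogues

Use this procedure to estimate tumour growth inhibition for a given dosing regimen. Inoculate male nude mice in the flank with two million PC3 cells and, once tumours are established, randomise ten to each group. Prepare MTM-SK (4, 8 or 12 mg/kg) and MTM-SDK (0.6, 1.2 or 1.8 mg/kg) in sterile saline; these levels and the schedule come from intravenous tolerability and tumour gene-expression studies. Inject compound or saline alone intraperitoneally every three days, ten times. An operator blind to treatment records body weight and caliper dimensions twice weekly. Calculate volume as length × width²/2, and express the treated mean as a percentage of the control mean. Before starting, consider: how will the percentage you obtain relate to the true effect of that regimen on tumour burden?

Let's start with the route. We chose doses from intravenous work, and intraperitoneal injection may give a lower peak or less total exposure. That could change efficacy or tolerability considerably. But we are estimating the effect of the regimen actually given, and absorption is part of that regimen, so it introduces no bias. It would matter only if we extrapolated to intravenous dosing or called a compound inherently inactive.

Next we have the calipers. Our formula approximates the shape and includes skin and necrotic tissue, but proportional errors largely cancel in the ratio, and flank tumours are away from the injection site. Treatment would have to change shape or composition markedly to distort the result, and we have no reason to expect that. Losing animals could matter more, so we should compare groups on the same day, before large control tumours force removals.

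We can expect the percentage to be a fair estimate, within sampling error, of relative tumour burden under that intraperitoneal regimen. A value of 40% means treated tumours are about 60% smaller than controls. Because it includes starting volume, even complete growth arrest gives a value above zero. The procedure can be used as written.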